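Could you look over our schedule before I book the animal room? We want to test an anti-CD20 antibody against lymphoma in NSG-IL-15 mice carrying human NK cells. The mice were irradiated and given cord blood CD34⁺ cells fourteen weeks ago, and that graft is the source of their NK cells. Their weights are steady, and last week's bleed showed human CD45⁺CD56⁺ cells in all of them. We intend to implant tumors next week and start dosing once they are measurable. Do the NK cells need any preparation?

They need none, so keep your schedule. Extra preparation matters when NK cells have been expanded on feeders with IL-15 and IL-21 and are injected, still highly activated, into irradiated IL-15 transgenic mice. Recipients can then lose weight within two days, which is why such cultures should spend their final two to four days without cytokines. Your NK cells developed inside the animals from progenitors. You have no activated culture to transfer and nothing to rest.

Run this as an ordinary antibody experiment. Take a baseline bleed for NK counts and CD16 expression, then implant the tumors. When they are measurable, randomize to antibody or isotype control, balancing tumor size, cord donor and NK engraftment. Have someone blinded to treatment measure the tumors, and follow your approved weighing schedule and humane endpoints.

Expect anti-CD20 to deplete the graft's normal human B cells too. When you write up the work, remember that myeloid cells also engage human antibodies, so a tumor response alone will not show that NK cells were responsible.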